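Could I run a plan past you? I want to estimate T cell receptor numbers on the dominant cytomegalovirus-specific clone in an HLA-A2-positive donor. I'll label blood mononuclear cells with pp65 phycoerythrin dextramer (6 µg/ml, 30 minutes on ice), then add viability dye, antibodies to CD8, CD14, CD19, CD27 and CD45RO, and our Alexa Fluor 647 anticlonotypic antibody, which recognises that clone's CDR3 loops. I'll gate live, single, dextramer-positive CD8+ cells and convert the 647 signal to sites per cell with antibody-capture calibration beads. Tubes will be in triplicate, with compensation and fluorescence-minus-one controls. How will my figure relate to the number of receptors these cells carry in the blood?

Your dextramer and anticlonotypic antibody both want the CDR3 loops, and the dextramer gets there first. Would its bulk matter? For CD27 or CD45RO it probably wouldn't, but here the competition is direct, and a multivalent reagent will barely dissociate on ice. Occupied receptors will be hidden, and their neighbours may be shielded too. The beads only count bound antibody, and your controls won't reveal the blocking.

So your figure will underestimate the receptor number, possibly badly. I'd count in a tube without dextramer, using saturating anticlonotypic antibody and gating on clonotype-positive CD8 cells, bearing in mind that one antibody can bind two receptors. Confirm pp65 specificity in a separate tube.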